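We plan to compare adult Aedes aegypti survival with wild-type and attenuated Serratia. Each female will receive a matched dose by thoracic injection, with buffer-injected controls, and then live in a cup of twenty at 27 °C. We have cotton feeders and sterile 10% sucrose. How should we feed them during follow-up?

Infected animals living off a single liquid raise the question of whether treatment compromises that supply. If it does, deprivation gets counted as disease. This happens when mosquitoes have only a dense bacterial suspension in sugar to drink: lack of clean water shortens survival, and can do so much more with an attenuated strain than with its parent.

That problem requires the bacteria to be in the drink. Yours go in by needle, so every group keeps clean sucrose, which also serves as clean water.

Use ordinary maintenance. Put one feeder of sterile 10% sucrose on each cup, keep it moist, and renew it on the same schedule for all groups. Score deaths daily against the buffer-injected controls.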